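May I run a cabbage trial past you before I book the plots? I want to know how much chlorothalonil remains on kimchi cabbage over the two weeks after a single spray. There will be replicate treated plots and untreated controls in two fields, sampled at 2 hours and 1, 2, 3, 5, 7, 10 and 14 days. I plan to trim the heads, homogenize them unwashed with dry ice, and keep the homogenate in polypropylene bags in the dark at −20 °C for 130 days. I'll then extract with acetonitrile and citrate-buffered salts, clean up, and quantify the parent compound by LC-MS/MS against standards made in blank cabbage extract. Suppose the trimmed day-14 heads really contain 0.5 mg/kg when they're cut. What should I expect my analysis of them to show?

What stops me is chlorothalonil sitting in unacidified cabbage homogenate. Its ring chlorines are readily displaced by thiols, and chopping a brassica releases glutathione, other reactive sulfur compounds and enzymes onto residue that had been fairly safe on the leaf wax.

Does the cold save you? Dry ice helps during grinding, but at −20 °C there is still concentrated unfrozen liquid in the tissue, and 130 days is a long time. The reaction also speeds up on thawing. At 0.5 mg/kg you have about 2 micromoles per kilogram, against thiols in roughly hundredfold excess or more. The citrate comes too late and is only mildly acidic, and standards made in blank extract correct the instrument response without accounting for earlier losses.

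So I'd expect well below 0.5 mg/kg, possibly below your quantification limit, though I can't predict the exact figure. Earlier samples would lose residue too, and not necessarily in the same proportion, so I wouldn't trust the half-life either.

Before booking, try adding phosphoric or sulfuric acid during homogenization to reach about pH 2. Extract with acidified solvent, skip any PSA cleanup, and analyse promptly or store at −80 °C. Spike blank cabbage before grinding and check recovery immediately and after your intended storage time. Use that pilot to check sensitivity too, since the parent ionizes poorly by electrospray and may need APCI or GC-MS/MS.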